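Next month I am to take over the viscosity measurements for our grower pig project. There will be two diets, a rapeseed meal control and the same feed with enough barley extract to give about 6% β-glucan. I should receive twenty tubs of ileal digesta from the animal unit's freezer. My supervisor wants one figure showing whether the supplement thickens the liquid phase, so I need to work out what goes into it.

Each value will come from digesta that is collected, frozen at −20°C, thawed for mixing, refrozen, thawed again and spun. I will be measuring whatever remains in the liquid after all that. With this history, extract and control supernatants read nearly alike, although heating both leaves the extract one at least several times thicker. A figure built on the first reading alone would invite an unjustified "no effect".

So I will spin at 12,000 × g for 10 minutes and take a reading at 20°C and 129 s⁻¹. Each supernatant then gets 10 minutes at 80°C, cools to 20°C and goes back on the instrument. The control tubes go in the bath too. They become about twice as viscous, and leaving them out would inflate my ratio by that factor.

My caption will say "thawed ileal supernatant", as it is unresolved which reading is nearer to that in the living pig. The figure will have two panels, one comparing the diets before heating and one comparing them afterward.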